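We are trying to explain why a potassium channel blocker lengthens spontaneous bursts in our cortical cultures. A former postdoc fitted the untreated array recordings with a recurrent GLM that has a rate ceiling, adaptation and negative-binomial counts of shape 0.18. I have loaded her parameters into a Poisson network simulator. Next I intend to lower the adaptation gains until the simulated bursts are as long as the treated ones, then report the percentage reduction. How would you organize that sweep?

Fix the baseline before sweeping, because changing simulators may already have lengthened your bursts. In models like hers, overdispersion acts mainly during intense firing. The ceiling limits what big counts can add, while clusters of empty bins can break the feedback. Poisson sampling weakens that way out of a burst, so expect common but extended events. You could then match the drug with too small a reduction in adaptation.

1. Generate each count as Poisson(gλ), where λ is the model's mean and g comes from Gamma(shape 0.18, scale 1/0.18). Never share g between electrodes or time steps.
2. At full adaptation, confirm that free runs match the untreated durations, sizes, intervals and activation sequence.
3. Scale the gains down together, using several seeds per setting, and compare all four features with the treated data.

Avoid refitting under Poisson to suit the software, since bursting is then likely to become very rare. The role of noise in ending bursts is still tentative, so repeat the sweep with g fixed at one and report how far your estimate moves.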